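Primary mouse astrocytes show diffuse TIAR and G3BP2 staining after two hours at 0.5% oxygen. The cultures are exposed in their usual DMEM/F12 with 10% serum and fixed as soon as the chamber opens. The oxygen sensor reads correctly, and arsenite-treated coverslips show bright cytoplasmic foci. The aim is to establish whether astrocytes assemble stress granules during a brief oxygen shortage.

Repeat the exposure in medium without sodium pyruvate before calling these cells unresponsive. DMEM/F12 supplies about 0.5 mM, and pyruvate can block granule assembly under hypoxia. Deoxygenating the medium will not remove it. The arsenite control validates your staining but cannot tell you whether the medium allows a hypoxic response.

1. Grow the astrocytes normally and assign them to three media: growth medium, pyruvate-free high-glucose DMEM with glutamine, and that DMEM plus 1 mM sodium pyruvate. Keep 10% serum throughout. Prepare hypoxic and normoxic sets in triplicate.
2. Rinse the cells into their assigned media about an hour before exposure.
3. Just before gassing, withdraw half the volume to reduce dissolved oxygen. Do the same to the normoxic set.
4. Flush for ten minutes to get below 1% oxygen, preferably using nitrogen with 5% CO2 to protect pH. Start with one hour in total. If you need two hours, reflush halfway.
5. Fix at once, because granules disappear within 15–30 minutes of reoxygenation.
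6. Score cytoplasmic foci carrying both markers in about ten fields and at least 100 cells per condition. Report the percentage of positive cells and granules per positive cell.
7. Adopt the shortest exposure that gives a clear response while normoxic cells remain negative.

If granules appear without pyruvate and are lost when it is restored, pyruvate is suppressing them. If both DMEM groups respond equally, look to another difference between the media.

This effect rests on limited evidence from glioblastoma cells, so it may not hold in astrocytes. If it does, titrate pyruvate to find the inhibitory concentration. Keep the growth medium group if behavior in that medium matters, and report its pyruvate content.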